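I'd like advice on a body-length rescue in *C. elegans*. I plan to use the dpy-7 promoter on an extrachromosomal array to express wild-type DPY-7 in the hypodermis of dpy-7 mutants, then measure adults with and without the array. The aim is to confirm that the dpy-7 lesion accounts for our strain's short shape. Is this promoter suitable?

Yes. Collagen promoters call for care in sma-3 mutants, where rol-6-driven sma-3 arrays can fail alone yet help alongside pharyngeal constructs. That outcome varies by lab and is worth checking when SMA-3 is the cargo. You are restoring a cuticle collagen under its own promoter, and the dpy-7 promoter does that reliably. There is no call for elt-3 or mixed drivers. Establish several healthy lines, compare carriers with age-matched siblings and wild type, and go ahead with the construct as designed.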